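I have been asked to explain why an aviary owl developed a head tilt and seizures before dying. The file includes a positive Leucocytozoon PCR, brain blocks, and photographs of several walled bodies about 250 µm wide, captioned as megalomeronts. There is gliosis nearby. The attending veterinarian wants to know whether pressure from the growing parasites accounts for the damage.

My explanation depends on where these parasites sit. If those "capsules" are vessels stuffed with ordinary meronts, accepting the captions would make me overlook obstructed blood flow.

I need smooth muscle actin staining on consecutive sections, together with a search for an inner cell lining, branches and erythrocytes behind intact walls. If both point to vessels, I will report meront clusters and assess occlusion. One swollen host cell with a giant nucleus would establish a megalomeront instead. Anything else stays unstaged. Support for these criteria is limited, so I will compare several depths before proposing a mechanism.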